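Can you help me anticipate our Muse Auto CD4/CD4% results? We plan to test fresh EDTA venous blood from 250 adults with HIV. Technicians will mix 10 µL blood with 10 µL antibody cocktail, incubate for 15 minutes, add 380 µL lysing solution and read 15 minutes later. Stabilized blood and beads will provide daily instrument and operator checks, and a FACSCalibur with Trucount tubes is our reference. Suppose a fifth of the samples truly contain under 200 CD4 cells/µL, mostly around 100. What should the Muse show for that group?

I first ask what this assay was built for: fresh, anticoagulated human blood, particularly from people with HIV. It relies on intact lymphocytes, accessible CD4, red cells that lyse readily and an evenly mixed sample. Your fresh adult EDTA blood has those properties.

The 10 µL volume gives me pause, because the absolute count depends directly on it. However, a calibrated pipette should be within roughly 2–5%, which is only 2–5 cells/µL at a count of 100. Pushing that sample over 200 would take about twice the intended blood volume. Antibody is in excess, so small errors there matter less, and the daily stabilized blood should expose any substantial operator bias.

I also wonder about having enough cells. The tube holds about 1,000 CD4 cells, and counting one to a few hundred gives roughly 6–10% sampling error, again far too little to bridge that gap.

I therefore expect the Muse to place nearly all of these 50 or so samples below 200, mostly around 100 cells/µL, with correspondingly low CD4 percentages. As a rough estimate, most should be within 10–25 cells/µL of the FACSCalibur, and only those already near 200 are likely to switch category.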